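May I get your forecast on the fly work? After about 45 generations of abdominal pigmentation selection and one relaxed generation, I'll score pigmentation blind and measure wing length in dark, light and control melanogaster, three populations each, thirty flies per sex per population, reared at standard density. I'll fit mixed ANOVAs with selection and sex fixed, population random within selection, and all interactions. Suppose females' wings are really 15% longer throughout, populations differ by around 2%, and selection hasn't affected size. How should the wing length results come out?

Let's draw nine populations, each with a female and a male mean. If individuals vary by roughly 3%, thirty flies fix each mean to about 0.5%, so a 15% sex difference is enormous.

What else separates the selection groups? Density is standardised, and the relaxed generation limits parental carryover. Population differences won't cancel exactly, though: with 2% scatter and three populations each, treatment means will typically differ by 1–2%. Our model allows for that by testing selection against populations within selection, on 2 and 6 degrees of freedom.

Does the sex difference cancel across populations? It is proportional, so larger populations have a slightly larger gap in millimetres. But 15% of 2% is only 0.3% of wing length, against roughly 0.8% sampling error on each gap. That is unlikely to produce an interaction, and taking logs would remove it.

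So we expect a highly significant sex effect, with female wings about 15% longer in all three regimes, and no significant selection effect or selection-by-sex interaction beyond the usual chance rate. Variation among populations within regimes will probably be detectable, while the sex-by-population interaction should be negligible.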